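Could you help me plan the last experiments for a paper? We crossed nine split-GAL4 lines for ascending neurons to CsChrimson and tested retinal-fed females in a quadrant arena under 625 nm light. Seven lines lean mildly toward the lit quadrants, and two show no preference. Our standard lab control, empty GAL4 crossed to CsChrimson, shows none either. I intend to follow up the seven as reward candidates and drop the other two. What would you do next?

Your lines are split-GAL4, but your control is conventional GAL4. Empty split-GAL4 flies carrying the effector can approach red light when the conventional empties don't. Your seven candidates might merely show that baseline, while the two you plan to drop might drive avoidance. The evidence for this offset is slim, so keep all nine and check it directly.

First, cross flies with both enhancerless hemidrivers, ideally in your lines' landing sites, to the same CsChrimson stock. Rerun the lines interleaved with this control, matching rearing, retinal and intensity.

Next, give each group one index, (lit − dark) / total, averaging the closing five seconds of the original and swapped illumination. Subtract the control mean from each line's mean. The standard error is √(s₁²/n₁ + s₂²/n₂), using each genotype's standard deviation and number of groups. Adjust for nine comparisons.

Finally, pursue lines reliably above the control as approach and those reliably below as avoidance, even if their raw score is zero. Confirm them with independent drivers and with brain and nerve cord imaging.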